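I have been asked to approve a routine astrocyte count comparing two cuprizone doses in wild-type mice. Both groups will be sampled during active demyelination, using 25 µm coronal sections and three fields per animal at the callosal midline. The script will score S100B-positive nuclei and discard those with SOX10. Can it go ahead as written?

What makes me pause is that a single protein defines the whole census. Such a count falls short whenever part of the population lacks the identifying feature, because those members look like empty space. It needs a sizeable unlabelled subgroup inside the sampled area, though.

The lateral corpus callosum has one. There, S100B can overlook around a third of GFAP-positive astrocytes during demyelination, and a shift between subgroups could masquerade as a dose effect. Easy segmentation would be a poor reason to use it there.

But our fields are all at the demyelinating midline, where S100B labels nearly every GFAP-positive cell. Its coverage suits this exact place and condition, and SOX10 already removes the oligodendroglia. I'll approve the script unchanged, use the three planned fields, and report the density of S100B-positive astrocytes.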